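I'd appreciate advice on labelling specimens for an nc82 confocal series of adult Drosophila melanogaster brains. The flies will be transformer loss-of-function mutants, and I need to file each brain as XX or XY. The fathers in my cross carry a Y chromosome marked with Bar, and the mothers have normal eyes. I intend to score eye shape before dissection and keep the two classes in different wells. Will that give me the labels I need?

It will, and a genetic marker is the right tool here. When brains from normally developing flies have lost their labels, you can sex them from the male enlargement of the ring, arch, lateral junction and pars intercerebralis. Your flies are transformer mutants, however, and you want their chromosomes. The enlargement follows sexual differentiation, so XX mutants have fully male neuropil. Your marked Y distinguishes the classes regardless of how the brain develops.

1. Select the transformer mutant offspring using the markers in your cross.
2. Score the eyes before dissection. Bar-eyed offspring carry the paternal Y and go in the XY class, while those with normal eyes go in the XX class.
3. Dissect into separate labelled wells, and process both classes identically.
4. If an eye is hard to score, save that fly's body and test it by PCR for a Y-linked gene, with known XX and XY controls.
5. Copy the class into each image record.

Expect male-looking brains in both wells, and file them according to the marker.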